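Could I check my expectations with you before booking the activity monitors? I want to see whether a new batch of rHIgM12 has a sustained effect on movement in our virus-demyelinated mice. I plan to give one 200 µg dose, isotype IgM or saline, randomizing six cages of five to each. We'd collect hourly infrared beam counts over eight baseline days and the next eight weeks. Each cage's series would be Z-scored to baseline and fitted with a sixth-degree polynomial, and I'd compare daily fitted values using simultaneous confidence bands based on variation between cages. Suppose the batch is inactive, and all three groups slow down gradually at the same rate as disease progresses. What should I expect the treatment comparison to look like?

Following the signal through, I begin with five mice breaking beams to give one series per cage. Individual behaviour is lost there, but you randomize and compare cages, so you have six proper units per group.

Z-scoring then subtracts each cage's baseline mean and divides by its baseline standard deviation. Could that turn equal declines into unequal ones? A cage with a small standard deviation will appear to fall faster, but the scaling is fixed before dosing and randomized along with the cages. It therefore adds scatter that your bands include, without favouring a treatment.

Next, the polynomial discards the daily rhythm and brief events, and it can add wiggles, especially near the ends. To create a treatment effect, though, it would have to distort the groups differently. The same fit applied at the same time points to the same underlying decline gives the same expected distortion, which cancels on subtraction. Random wiggles differ among cages and widen the bands. Because those bands are simultaneous and built from variation between cages, neither correlated hourly counts nor looking across many days should inflate the evidence.

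I would expect three similar downward curves, with treatment differences wandering around zero and bands that contain zero throughout, probably widening at the ends. With 95% bands, a chance excursion somewhere would occur in roughly one experiment in twenty per comparison. An inactive batch should show no sustained advantage over isotype IgM or saline, and I would book the monitors.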